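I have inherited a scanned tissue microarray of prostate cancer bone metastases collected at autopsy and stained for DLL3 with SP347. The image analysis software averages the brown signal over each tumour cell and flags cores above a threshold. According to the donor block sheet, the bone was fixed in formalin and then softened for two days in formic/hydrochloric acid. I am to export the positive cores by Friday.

Whole-cell averages won't do. That much acid can give negative cells stained membranes as well as fade real expression, and the software will count any brown. I need separate cytoplasmic and membrane measurements, checked by eye. Cores with granular cytoplasmic staining can be exported. Membranous-only cores get "indeterminate, possible decalcification artefact", however high they score. I can't call them negative, since true signal may be gone, and raising the threshold would only lose more weak expressers. To settle them, I'll request undecalcified tumour, preferably from the same deposits.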